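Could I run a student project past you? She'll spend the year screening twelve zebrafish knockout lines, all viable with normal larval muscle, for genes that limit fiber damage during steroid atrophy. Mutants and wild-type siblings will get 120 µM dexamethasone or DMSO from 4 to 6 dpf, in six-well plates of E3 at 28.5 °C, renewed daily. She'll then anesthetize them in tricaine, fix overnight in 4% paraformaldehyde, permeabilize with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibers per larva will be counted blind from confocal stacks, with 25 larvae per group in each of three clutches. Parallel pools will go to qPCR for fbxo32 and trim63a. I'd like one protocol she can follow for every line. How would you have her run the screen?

A year of negative results is the outcome most worth guarding against, because it could arise even with the drug working and the images looking excellent.

Drug delivery is a modest concern. Dexamethasone is renewed daily, DMSO controls cover the solvent, and induction of fbxo32 and trim63a would support an atrophy response. Yolk depletion by 6 dpf affects siblings alike. Phalloidin penetrates older larvae less readily, but poor staining would be visible in the stacks, and tricaine before fixation limits damage from violent contractions. None of these calls for a redesign.

The weaker link lies between atrophy and detachment. Steroids promote protein breakdown and make fibers thinner, whereas detachment occurs when contractile force exceeds the strength of the fiber or its attachment at the myoseptum. Larvae in still E3 swim in brief, lightly loaded bouts, and nothing in this protocol makes them work hard. A knockout could therefore leave steroid-treated muscle fragile while almost every fiber stays attached. Normal baseline muscle in all twelve lines is compatible with such hidden weakness. The qPCR would look reassuring, since it reports transcription, while counts sat near zero in every group. No planned control shows that the assay can reveal fragility, so a true negative would be indistinguishable from an insufficient challenge.

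Swimming in viscous methylcellulose would supply the missing load. Its strength needs setting, however, because too much could injure wild-type muscle or simply immobilize the larvae.

I think the risk of an uninformative screen is substantial, although a strong mutant might show damage unaided. I would make two changes. First, add a standardized swim in methylcellulose, roughly 1% for one to two hours as a starting point, for all groups before anesthesia. Second, spend the opening weeks piloting this with and without dexamethasone in wild types and a known fragile control, such as a partial dystrophin knockdown. Once that control separates clearly from wild type, she should fix the protocol and use it for all twelve lines.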